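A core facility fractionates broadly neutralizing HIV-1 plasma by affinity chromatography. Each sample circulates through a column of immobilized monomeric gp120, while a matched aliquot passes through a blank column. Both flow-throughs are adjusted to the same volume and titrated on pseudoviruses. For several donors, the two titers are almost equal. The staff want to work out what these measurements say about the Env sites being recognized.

Suppose that antibody activities add approximately. Let f be the fraction of neutralization directed at the N332 supersite, and let c be the fraction of that activity the column captures. If nothing else is removed, the depletion ratio is:

D = blank ID50 / gp120-column ID50 = 1 / (1 − fc).

Reading D near one as f near zero assumes that c is large. Familiar N332 monoclonals encourage that assumption, but plasma antibodies may prefer trimers or need glycans that the recombinant monomer lacks. When c is small, D stays near one even if f equals one.

Now let a viral glycan knockout abolish a fraction k of the same activity:

K = parent ID50 / knockout ID50 = 1 / (1 − fk).

Capture has dropped out, so K can reveal what the column misses. Neighboring glycans can keep k small for a single knockout, and k varies by strain. The procedure follows from this.

1. Measure D across clades after three or four passes, using separate columns for gp120 from several neutralized strains. Values above two count as effects.

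2. Whatever D is, measure K with single and double supersite knockouts, seeking losses in at least four backgrounds, preferably spanning subtypes. Low D argues only against the CD4-binding site, and only tentatively.

3. Measure K for apex positions 160, 166, 169 and 171 too, even when D is high, then for interface mutants if activity is unaccounted for. Kifunensine sensitivity cannot distinguish among glycan sites.

4. Verify membrane-proximal gp41 or CD4-binding-site activity by competing HIV-1 neutralization with peptide or resurfaced core, respectively.

5. Weigh all assays, assigning dominance by median loss and the share of viruses affected. Consistently high K overrides low D, and some samples will stay mixed or unassigned.

Mutations may also change conformation, so proof requires isolated antibodies. Poor capture may affect about half of N332-dependent plasmas, but findings conflict across labs. Plot D against K to check your own collection.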